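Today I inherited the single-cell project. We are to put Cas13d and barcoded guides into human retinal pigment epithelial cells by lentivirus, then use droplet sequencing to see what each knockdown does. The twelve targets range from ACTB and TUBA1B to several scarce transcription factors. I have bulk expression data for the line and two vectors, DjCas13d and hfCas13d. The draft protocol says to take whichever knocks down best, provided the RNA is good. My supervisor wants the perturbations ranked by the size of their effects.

My concern is that this ranking could partly reflect target abundance. Bound target switches Cas13d on to cut neighboring RNAs, so ACTB will activate much more enzyme than a scarce transcription factor. Under that load, DjCas13d can shift hundreds of genes while leaving rRNA apparently undamaged. Sequencing cells individually does not alter this. My non-targeting cells will contain idle enzyme, and collecting more cells would only measure the distortion more precisely.

I will begin by ranking all twelve targets in the bulk data and flagging those in the top 5%, remembering that nothing guarantees safety below that line. Either enzyme may suit the scarce targets, but the flagged ones call for hfCas13d, which generally achieves comparable depletion with far less disturbance. I will use it throughout so the perturbations are comparable.

If a knockdown disappoints, I will try new spacers. Turning DjCas13d down would not reassure me, since even weak knockdown can come with distortion. Any potency comparison would also need matched protein levels.

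The evidence comes from a few targets in transiently transfected lines, and other groups' findings are mixed, so I must retest with lentivirus. I will co-express a fluorescent protein that no guide recognizes and measure it 24 to 48 hours after the knockdown begins. For each enzyme, I will divide targeting-guide fluorescence by non-targeting fluorescence. A repeatable value under one is a warning, and so are additional bands beneath 28S rRNA. Passing both checks is encouraging but inconclusive.

Our few droplet lanes will go to hfCas13d, with targeting and non-targeting guides. Afterwards I will look for reduced reporter or Cas13d transcripts in targeted cells. Should we also profile DjCas13d at similar depletion, I will doubt anything it alone produces. Finally, I will repeat the main findings with CRISPR interference, because hfCas13d can also cut bystanders when targets are extremely plentiful.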